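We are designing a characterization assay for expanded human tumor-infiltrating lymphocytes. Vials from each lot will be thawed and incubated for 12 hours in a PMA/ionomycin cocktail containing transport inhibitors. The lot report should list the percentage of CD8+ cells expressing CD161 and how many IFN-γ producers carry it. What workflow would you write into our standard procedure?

Settle the position of the CD161 antibody before you lock the procedure. It would normally go in the surface mix, but 12 hours of this activation leaves fewer blood CD8+ T cells surface-positive. Your lot report could partly reflect the assay itself.

Applying the antibody to permeabilized cells picks up more positives. That finding is thinly supported and comes from fresh blood cells in treated HIV infection, so test it on your thawed product.

1. Run activated and resting cultures from a single lot.
2. Stain part of each for CD161 before fixing. Stain the remainder after fixing, permeabilizing and blocking Fc receptors.
3. Check viability, draw gates from fluorescence-minus-one tubes, and confirm that cells normally lacking CD161 remain negative.
4. For each order, subtract the activated CD161+ percentage from the resting one.

Write in the surface stain if activation leaves its percentage intact. If it declines, and the permeabilized version regains signal and shows a smaller deficit without lifting the negatives, specify that version and label the result combined surface and intracellular CD161. If neither passes, measure CD161 before activation, and sort on it first if the report must say which producers originally carried it.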